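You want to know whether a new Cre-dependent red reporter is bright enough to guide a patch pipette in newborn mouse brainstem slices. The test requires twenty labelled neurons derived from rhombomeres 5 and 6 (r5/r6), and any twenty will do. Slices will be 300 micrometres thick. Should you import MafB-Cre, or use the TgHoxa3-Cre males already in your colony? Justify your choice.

Model answer: A single tool is being used to mark a population that it may cover incompletely. That misleads when the unmarked cells enter the conclusion. For instance, an activation reporter in freshly injured hearts leaves many activated fibroblasts dark, probably through delay, and so contaminates the negative group.

TgHoxa3-Cre does leave cells out. It labels r5 and rostral r6 but not caudal r6, so excluding an r5/r6 origin requires the full coverage of MafB-Cre. Some r6 neurons in these slices may well be dark.

However, this test draws no conclusion from dark cells and needs no representative sample. Any twenty labelled neurons qualify, and the covered territory supplies plenty. Use the resident TgHoxa3-Cre males, cross them to the reporter, and judge brightness at the rig as usual.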